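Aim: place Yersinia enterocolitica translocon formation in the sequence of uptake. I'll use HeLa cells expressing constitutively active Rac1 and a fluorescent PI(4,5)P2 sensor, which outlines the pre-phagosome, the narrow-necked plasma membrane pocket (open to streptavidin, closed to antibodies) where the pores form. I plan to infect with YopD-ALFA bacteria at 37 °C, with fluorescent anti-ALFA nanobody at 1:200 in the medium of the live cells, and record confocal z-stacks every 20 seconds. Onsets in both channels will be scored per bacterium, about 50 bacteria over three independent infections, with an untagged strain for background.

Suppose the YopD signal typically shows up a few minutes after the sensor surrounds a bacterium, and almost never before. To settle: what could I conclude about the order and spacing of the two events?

Access through the neck is the first consideration, since a pocket that excludes antibodies might hide its translocons. However, a nanobody is about 15 kDa, well below streptavidin at roughly 55 kDa and IgG at 150 kDa. An opening that admits streptavidin should admit it readily, and diffusion over a few micrometres should take seconds. Pores formed on more exposed bacteria would be at least as accessible, so exclusion would not explain the absence of earlier signals.

Labelling also takes time. Assuming tens of nanomolar nanobody and typical association rates, half-occupancy takes roughly one to a few minutes. First detection of a cluster can come sooner, because it does not require saturation. Reversing the order would require a lag longer than the whole observed gap in nearly every bacterium, which is unlikely, although a shorter lag could account for part of the spacing. The 20-second sampling is fine enough.

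The supported reading is that, in these Rac1-activated cells, the PI(4,5)P2-rich pre-phagosome forms first and translocons become detectable within it a few minutes later. That interval includes labelling time and is best reported as an upper estimate of the assembly delay. An unchanged gap at higher nanobody concentration would show that binding contributes little. The order alone does not show that PI(4,5)P2 triggers assembly.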